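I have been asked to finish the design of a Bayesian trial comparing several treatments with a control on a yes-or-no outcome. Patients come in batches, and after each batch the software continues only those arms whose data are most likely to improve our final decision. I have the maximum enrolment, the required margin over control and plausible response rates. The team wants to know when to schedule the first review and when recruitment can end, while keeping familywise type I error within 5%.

My instinct is that the same total and final rule should give the same error rate. But this is dropping by expected loss, which can close an arm for looking convincingly good and still select it. Its lucky estimate would never be corrected. That explanation is untested, but I should expect extra false positives and measure them.

So I need a baseline: a simulated single-stage trial at maximum size, with adequate power and type I error to spare. Failing that, I revise the size or margin.

Next comes the part that matters most. I switch dropping on, hold the total fixed and make every treatment equal to control. I enlarge the first stage, batch by batch, until familywise error is within 5%. Then I check power with effective treatments, saving each stage's best decision and expected gain in the probability of being right under both scenarios.

Only now can I consider stopping. I will replay those runs, stopping whenever the gain is at most a threshold, and keep the largest threshold that satisfies both targets. Fresh simulations must confirm it.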